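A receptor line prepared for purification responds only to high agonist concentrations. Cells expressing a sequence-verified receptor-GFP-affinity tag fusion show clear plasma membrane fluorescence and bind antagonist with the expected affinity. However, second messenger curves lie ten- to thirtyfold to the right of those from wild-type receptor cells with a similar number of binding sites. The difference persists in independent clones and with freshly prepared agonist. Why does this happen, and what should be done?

The likeliest cause is that the fusion impairs G protein coupling. Assuming it is C-terminal, the GFP and tag may obstruct the cytoplasmic face or disturb helix 8 and the tail, even if the tail is long. Antagonist binding and surface fluorescence show folding and delivery, but neither tests coupling. Where there is receptor reserve, poorer coupling shifts the curve rightwards before lowering its maximum.

Two other causes are worth checking. Any stabilising mutations or truncations introduced for purification can favour the inactive state. Alternatively, the production host may have less G protein or effector than the wild-type line, which would affect every clone.

To distinguish these, transiently express wild-type receptor, the fusion and the same receptor without its tags in one host at matched surface levels. Rescue on removing the tags implicates the fusion, no rescue implicates receptor modifications, and three matching curves implicate the host. Agonist competition binding in membranes with and without 100 µM GTPγS is a useful confirmation, since poor coupling reduces the nucleotide-sensitive, high-affinity component.

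If the fusion is responsible, try moving the affinity tag to the N-terminus, after any signal peptide, and restoring the native C-terminus. A short N-terminus without a signal peptide can still accept a tag, although cleaved or ligand-binding N-termini need a different design. Alternatively, try a flexible linker of 15 to 20 residues or omit GFP. Tolerance varies between receptors, so check that EC50 and maximum response match wild type at similar expression. For purifying receptor alone, the present line may be fine with a protease site to remove GFP, provided agonist binding is verified afterwards. For signalling or interaction studies, fix the construct first.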